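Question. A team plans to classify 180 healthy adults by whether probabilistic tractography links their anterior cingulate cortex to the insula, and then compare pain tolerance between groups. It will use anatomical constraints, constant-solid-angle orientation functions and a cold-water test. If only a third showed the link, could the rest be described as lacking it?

Model answer. The classification treats failure to detect something faint as proof that it is absent. Where a stronger neighbour controls the readout, detection may say as much about the neighbour as about the target.

Cingulate fibers heading for the insula cross dominant anterior–posterior bundles that divert streamlines. Missing the route in most people is therefore expected, and the "unconnected" group would contain false negatives, making any difference in tolerance uninterpretable as an effect of absence.

The team should confirm that front-to-back orientations dominate the deep frontal crossing, and align participants there. It should then divide each voxel's amplitude in each direction by the corresponding across-participant standard deviation, and track with the same settings. Most missing routes should reappear, though the evidence is narrow and excludes multi-tissue deconvolution. Check them against macaque tracing and report both analyses before attempting any grouping.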